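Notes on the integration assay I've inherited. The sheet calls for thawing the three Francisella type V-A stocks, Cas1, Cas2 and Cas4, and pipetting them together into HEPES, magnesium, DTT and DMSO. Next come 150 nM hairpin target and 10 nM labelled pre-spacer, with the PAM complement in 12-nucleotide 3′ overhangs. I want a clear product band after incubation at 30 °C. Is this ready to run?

The chemistry has an order, trimming and then joining, but the sheet has none. That works only if the later enzyme tolerates the earlier one's activity. Otherwise it can cut off its own supply, maybe by gripping the other protein or the DNA.

Here Cas1 needs Cas4 to shorten those overhangs. As written, I'd get no detectable product and probably blame the stocks.

So it isn't ready. Separately purified Cas1 turns this Cas4 off, despite the activation known from some type I systems. I'll first incubate the pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C, checking that shortened DNA survives. Then I'll add 1 µM Cas1, 5–10 µM Cas2 and the target for 30 minutes at 30 °C.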